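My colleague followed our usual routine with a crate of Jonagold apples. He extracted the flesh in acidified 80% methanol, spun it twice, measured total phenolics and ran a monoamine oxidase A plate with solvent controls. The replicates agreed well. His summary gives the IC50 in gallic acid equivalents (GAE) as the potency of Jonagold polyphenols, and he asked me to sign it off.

Inhibition on such a plate comes from everything that stays dissolved, and in apple that can include plenty of thaumatin-like protein. It probably persists because it is unusually stable and the fruit's water weakens the solvent. A second spin will not remove soluble protein. Since the protein fraction inhibits monoamine oxidase A too, his summary may overcredit polyphenols however well the replicates agree.

I would ask for reducing 15% SDS-PAGE on extract worth 20–35 mg of flesh, looking for a Coomassie band around 33 kDa. The evidence rests on a single cultivar, so his material needs its own check.

If the band appears, he should separate the extract on Superdex 75 in non-denaturing buffer. Polyphenols lag, so he must collect well past one column volume, then elute the rest with NaOH and neutralise at once. After confirming that those pools lack the band and remeasuring GAE, he should assay pools, protein and crude extract against matching blanks. Until then, I can approve the number only as whole-extract activity.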